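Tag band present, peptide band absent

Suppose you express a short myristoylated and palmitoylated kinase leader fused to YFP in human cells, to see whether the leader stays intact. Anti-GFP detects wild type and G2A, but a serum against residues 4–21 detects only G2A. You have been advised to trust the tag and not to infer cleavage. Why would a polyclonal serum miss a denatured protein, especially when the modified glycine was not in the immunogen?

Acylation that depends on Gly2 can block recognition of the intact protein. It does so with one rabbit serum on short Plasmodium calpain fusions, and it is the explanation to suspect for your leader. Denaturation does not remove the obstacle, because the amide bond holding myristate survives SDS-PAGE. Neither a polyclonal response nor an immunogen that starts after Gly2 guarantees detection.

Which lipid does the blocking is unsettled. It may be myristate itself, or it may involve palmitate on cysteines within the immunogen sequence. Nearby palmitoylation often requires myristoylation, in which case G2A removes both. The serum signal is therefore not a specific report of myristoylation.

Run wild type and G2A together, probe with anti-GFP at a starting dilution of 1:5,000, strip, and reprobe with the serum, starting at 1:250. With your pattern, expect a clearly lower serum-to-tag ratio for wild type, which means undercounting. Confirm acylation separately by labeling with tritiated fatty acids, immunoprecipitating through YFP and performing fluorography. Report the wild-type fusion as present, and take its amount from anti-GFP.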